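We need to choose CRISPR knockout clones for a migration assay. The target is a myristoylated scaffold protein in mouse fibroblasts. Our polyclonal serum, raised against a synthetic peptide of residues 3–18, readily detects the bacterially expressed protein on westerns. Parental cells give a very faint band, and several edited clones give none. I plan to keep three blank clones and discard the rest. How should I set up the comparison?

Establish that they are knockouts before discarding anything. Your serum may barely see myristoylated scaffold, even denatured and with Gly2 outside the immunogen. The bacterial control lacks myristate, and the faint parental band could be an unmodified minority, so blank clones might retain plenty of protein.

Evidence for this is limited to one antiserum, so check by reblotting parents and clones with an antibody against a distant epitope. Require a clear parental band, choose clones that lack it, and confirm their edits by sequencing before comparing migration.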